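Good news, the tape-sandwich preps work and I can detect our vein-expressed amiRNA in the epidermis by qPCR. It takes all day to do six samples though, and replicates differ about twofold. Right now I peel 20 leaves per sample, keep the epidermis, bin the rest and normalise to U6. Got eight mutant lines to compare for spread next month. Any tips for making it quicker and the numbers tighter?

Stop binning the rest of the leaf. Expressing epidermal amiRNA relative to the vein-containing remainder corrects for production differences, which could otherwise masquerade as altered spread. A ratio below the parent's suggests impaired movement, even in lines with less amiRNA overall. Phloem delivery can mask local defects, though, so a normal ratio doesn't exclude one.

- Try six to eight leaves per sample, matched for age and position, after checking that Cq values stay comfortably in range.
- Freeze peels immediately, then extract in batches another day.
- Measure SUC2 mRNA in each peel, since slight vein contamination could explain your scatter. Avoid the midrib and set a rejection cutoff beforehand.
- Normalise to two stable endogenous miRNAs alongside U6, checking that the mutants don't alter them.
- Peel all eight lines plus the parent in random order each day, at the same hour, over four or five days.

Pilot this on the parent first. If twofold scatter persists, trust only large differences.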